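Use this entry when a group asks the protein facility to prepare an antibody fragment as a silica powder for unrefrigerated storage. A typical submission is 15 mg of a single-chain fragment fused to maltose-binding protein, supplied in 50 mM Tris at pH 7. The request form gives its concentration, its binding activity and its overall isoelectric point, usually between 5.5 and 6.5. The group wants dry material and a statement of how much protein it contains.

Silica is negatively charged near neutral pH, which is probably why acidic and near-neutral proteins can give essentially no filterable powder in Tris.

1. Read the whole construct's isoelectric point, because a basic domain may not compensate for the rest.
2. Exchange a portion into 50 mM glycine at pH 7.4 without Tris or additives, because this can give nearly complete capture. Monitor the pH, as buffering is weak.
3. Prepare 1 mL samples at 1 mg/mL in glycine, Tris, and Tris with 20 mM calcium chloride. Evidence for glycine is slim, and calcium is the fallback. Include protein-free blanks to reveal assay background.
4. Add prehydrolysed tetraethyl orthosilicate at 1:50. After one hour, spin at 14,500 × g and wash with water to remove free protein.
5. Report capture as 1 − (protein mass in supernatant and wash)/(input mass). Pellet size misleads, especially with magnesium, which can leave most protein dissolved.
6. Scale up the best condition and collect on 0.7 μm glass fibre. Assay the filtrate, since small particles escape, then wash and dry for 24–48 hours.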